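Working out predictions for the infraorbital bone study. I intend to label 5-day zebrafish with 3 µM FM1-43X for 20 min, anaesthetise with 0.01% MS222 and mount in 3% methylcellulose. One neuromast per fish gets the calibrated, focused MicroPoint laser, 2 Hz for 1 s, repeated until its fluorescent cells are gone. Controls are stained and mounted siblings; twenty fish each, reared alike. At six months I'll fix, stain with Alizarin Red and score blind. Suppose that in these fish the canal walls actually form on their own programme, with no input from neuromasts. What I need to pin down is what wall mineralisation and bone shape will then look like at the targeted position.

FM1-43X enters hair cells through their transduction channels and marks a small, superficial target. The MicroPoint delivers nanosecond pulses, with damage concentrated within roughly a few micrometres of a calibrated focus. At 2 Hz, heat dissipates between pulses, and stopping once the fluorescent cells are gone keeps the lesion at about the scale of one neuromast, some tens of micrometres across.

Repeated firing could still kill a few adjacent skin or mesenchymal cells, an injury the mounted siblings won't share. To alter adult bone, though, it would have to remove an irreplaceable precursor population or leave a lasting scar. At five days the infraorbital bones and their canal walls are still weeks from ossifying. Larval wounds this small close within hours and repair over days, and the surrounding mesenchyme will expand greatly before bone is laid down. A defect persisting to six months from such a lesion is unlikely.

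If the walls follow their own programme, the prediction is therefore normal bone at the targeted position. Alizarin Red should show fully mineralised canal walls, continuous with those on either side, and the bone's outline and size should fall within the sibling range. This holds whether or not the neuromast regenerates, since the walls take no instruction from it. Minor shape or pore variants should occur at similar rates in both groups of twenty, and blind scoring should not separate ablated fish from controls.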